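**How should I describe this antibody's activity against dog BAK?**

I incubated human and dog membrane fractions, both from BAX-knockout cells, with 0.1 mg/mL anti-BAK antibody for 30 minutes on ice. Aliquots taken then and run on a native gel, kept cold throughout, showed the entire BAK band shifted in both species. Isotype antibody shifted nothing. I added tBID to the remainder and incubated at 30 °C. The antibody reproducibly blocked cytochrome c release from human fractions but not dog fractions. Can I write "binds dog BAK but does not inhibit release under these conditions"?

Yes, that wording fits your data.

A negative after pre-incubation on ice can mislead when the second species' protein binds so slowly that it is still mostly free when the activator arrives. Activation then outruns the antibody, and the remedy is to pre-incubate at assay temperature. However, your gel sampled exactly that moment, without warming, and all the detectable dog BAK was already bound. A warm pre-incubation has no unfinished binding to complete, so you can keep your protocol and write up as usual.

1. Confirm that fractions without tBID retained their cytochrome c. This separates triggered release from damage during preparation.
2. Confirm that tBID released cytochrome c in both species with the isotype antibody. That is your uninhibited reference.
3. Quantify unsaturated blots loaded with equivalent proportions of supernatant and pellet. Calculate the fraction released as supernatant signal divided by the sum of supernatant and pellet signals.
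4. Compare the specific antibody with the isotype control within each species, and show your independent preparations as separate points.
5. Put the native gel beside the release data. State in the legend that the aliquots were collected before tBID and kept cold, because this tells readers that the antibody had its chance to bind.
6. Give the conditions with the conclusion: "After 30 minutes on ice at 0.1 mg/mL, the antibody fully shifted dog BAK but did not inhibit tBID-induced cytochrome c release at 30 °C." Include your tBID concentration and assay duration.

Keep the claim at that level. These experiments do not explain why binding fails to protect the dog mitochondria, so leave the mechanism open. Also avoid calling the antibody "human-specific," since it plainly recognizes the dog protein.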